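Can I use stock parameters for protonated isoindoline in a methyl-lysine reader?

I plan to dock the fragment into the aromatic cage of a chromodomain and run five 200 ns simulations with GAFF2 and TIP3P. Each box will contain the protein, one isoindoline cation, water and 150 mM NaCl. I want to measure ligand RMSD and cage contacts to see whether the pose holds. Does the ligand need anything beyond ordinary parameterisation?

Uneven mixing of a probe involves many copies of it gathering together, so the first thing to look at is how many you have. In cosolvent simulations, protonated isoindoline at about 1 M in GAFF2/TIP3P fails to spread evenly from a layer around the protein, despite its charge, probably because the rings stack. For that kind of work, you would check mixing from a dispersed start and try a repulsive dummy atom at the ring centre if clusters persisted.

Your box contains one copy. It has no second probe to stack with and no concentrated layer to escape from. A dummy that acts only between probes would have nothing to correct. Any contacts between your ligand and the aromatic residues of the cage are part of the binding you want to measure.

Assign GAFF2 types and AM1-BCC charges with a net charge of +1, neutralise the box, then minimise and equilibrate normally. Run your five replicas with the unmodified ligand, align them on the protein, and calculate RMSD and contacts as planned.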